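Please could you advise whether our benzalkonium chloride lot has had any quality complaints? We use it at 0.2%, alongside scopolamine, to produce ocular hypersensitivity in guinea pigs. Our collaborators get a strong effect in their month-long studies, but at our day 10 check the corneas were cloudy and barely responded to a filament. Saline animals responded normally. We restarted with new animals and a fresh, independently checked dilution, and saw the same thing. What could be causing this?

I can't access complaint records, so ask your supplier with the lot number. However, day 10 is probably just too early. This regimen first leaves guinea pig corneas swollen, numb and sometimes ulcerated, probably from acute injury. By about day 21, they usually largely clear and become hypersensitive, even with dosing unchanged.

- With veterinary approval, continue both agents and take your baseline at about day 21, once swelling and ulcers have largely resolved and sensitivity exceeds that of saline controls. Timing may vary, so test weekly through week four.
- Ask for your collaborators' day 10 observations. If their corneas stay clear, or yours don't recover, compare drop volume, frequency and scopolamine dose, then pilot 0.05% and 0.1% or fewer doses.
- If identical protocols give different results on the same day, compare their lot with yours, since chain length composition affects toxicity.

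Before dosing again, have your vet examine the eyes with fluorescein and agree on humane endpoints, such as deepening ulcers, infection or worsening opacity. Numb eyes can deteriorate without the animal showing discomfort.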